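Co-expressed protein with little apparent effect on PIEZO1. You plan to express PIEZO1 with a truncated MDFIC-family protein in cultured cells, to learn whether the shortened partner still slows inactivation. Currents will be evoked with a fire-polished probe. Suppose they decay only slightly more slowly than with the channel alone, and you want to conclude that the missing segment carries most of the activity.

Possible cause: Poking can understate the slowing produced by MDFIC-family partners, so the truncated protein may be more active than it appears.

Action: Repeat with pressure clamp, comparing channel alone, full-length partner and truncation. Hold cell-attached patches at −60 mV in a high-potassium bath and apply 500 ms suction steps, allowing about ten seconds for recovery. Average peak/end current over −50, −55 and −60 mmHg. Expect around 5 for the channel alone, with lower values indicating less decay.

Confirm by measuring availability. Test for 500 ms at −60 mmHg, rest five seconds, then retest straight after 500 ms at −20 mmHg. Normally inactivating channels lose about half their response.

Local check: The discrepancy is not the same in every laboratory. Run the channel alone, the truncation and a known slow mutant in both assays, scoring time constant and residual fraction at an identical time. Provided the slow mutant is detected, stay with suction if only it shows the effect, or revise your probe readout if rescoring shows it.

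Judge the missing segment by comparing truncated and full-length partners under suction.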